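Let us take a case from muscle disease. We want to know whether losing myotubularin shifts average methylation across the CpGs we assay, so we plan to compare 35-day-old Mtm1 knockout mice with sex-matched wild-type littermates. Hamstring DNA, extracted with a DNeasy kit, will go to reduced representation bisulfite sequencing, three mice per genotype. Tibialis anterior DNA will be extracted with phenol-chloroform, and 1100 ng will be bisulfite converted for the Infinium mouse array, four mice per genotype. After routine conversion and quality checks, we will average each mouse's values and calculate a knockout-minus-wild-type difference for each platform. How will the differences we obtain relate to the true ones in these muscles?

We notice first that neither platform samples the genome at random. Reduced representation sequencing favours CpG-rich fragments, including many lightly methylated islands, while the array reads a designed set of sites. Could this selection create a misleading difference? It could if we claimed a whole-genome average, since unassayed regions might behave differently. Our question, however, concerns the CpGs we assay. Within each platform, we compare the same sites in both genotypes, using those that pass quality checks across the mice, so selection defines what we measure without biasing the comparison.

The extraction methods likewise differ only between platforms. Each knockout is compared with controls prepared in the same way, and routine checks cover the efficiency of bisulfite conversion.

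We therefore expect each difference to be a fair estimate of the true shift at those sites in that muscle. A real gain in average methylation should give a positive value, a real loss a negative one, and no change a value near zero. Averaging over so many CpGs removes most random measurement noise, leaving variation between mice as the main uncertainty, so we report each difference with a confidence interval based on three or four animals per genotype. The two numbers need not match, because they describe different sites in different muscles on somewhat different measurement scales. Each answers our question for its own set of CpGs.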